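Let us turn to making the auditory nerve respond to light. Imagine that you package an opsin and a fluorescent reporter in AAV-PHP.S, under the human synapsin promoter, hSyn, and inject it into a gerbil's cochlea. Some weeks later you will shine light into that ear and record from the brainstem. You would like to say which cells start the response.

Most people would photograph the spiral ganglion, see glowing neurons and trust the promoter for everything else. But that photograph leaves out the cells immediately upstream. In gerbils, one vector of this kind, and possibly others, labels inner hair cells too. Inject newborns and most inner hair cells in that ear express it. Inject adults and you still get labelled hair cells.

So you count. Take about three ears at your working dose and one from an animal given nothing, since virus can reach an uninjected partner ear. Section each turn and stain for the reporter, for parvalbumin to find neurons, and for calretinin to find inner hair cells. Set your cutoff two standard deviations above mean non-neural background. Write down how many inner hair cells are present and how many exceed it.

Why both numbers? Because an adult round-window catheter can leave only about a third of them, and a dead cell tells you nothing about specificity. Call the row spared when it is intact and dark beside labelled neurons. When it glows, report a mixed preparation and add a deafened control group.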